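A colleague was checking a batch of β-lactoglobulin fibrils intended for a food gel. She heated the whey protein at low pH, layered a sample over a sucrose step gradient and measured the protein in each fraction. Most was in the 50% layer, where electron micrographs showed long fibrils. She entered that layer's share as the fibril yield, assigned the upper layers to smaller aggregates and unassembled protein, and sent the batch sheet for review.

Most people would start by equating the bottom layer with fibrils, as she did. However, dense oligomers can reach that layer too, and micrographs cannot divide its mass between them. Her yield may be too high. The evidence comes largely from a single γ-synuclein variant, so whether whey protein behaves this way needs checking.

She should first centrifuge an unsonicated sample in its own buffer, free of sucrose, at 100,000g for 30 minutes. The aim is to bring down fibrils while leaving oligomers suspended. Her yield is then 100 × (1 − supernatant concentration/starting concentration) percent.

Next, she should promptly run the supernatant through 10–50% sucrose at 113,000g for 4 hours, beside unheated protein and the whole batch. Soluble material in the unheated control's zone counts as unassembled, and anything lower counts as oligomer, even at 50%.

The spin needs validating for this protein. It must clear a known fibril preparation, and should be extended if microscopy finds short fibrils in the supernatant. Unless the pellet is clearly fibrillar, the sheet should say "pelletable material".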